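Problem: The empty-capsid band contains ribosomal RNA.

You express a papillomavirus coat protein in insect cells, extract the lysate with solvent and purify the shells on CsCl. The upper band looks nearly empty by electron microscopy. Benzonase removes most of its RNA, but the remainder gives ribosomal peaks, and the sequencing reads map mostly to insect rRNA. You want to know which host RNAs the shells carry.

Nearly empty shells contribute so little RNA that anything banding beside them can dominate the library. Cellular RNA can survive solvent, CsCl and benzonase without any capsid, probably shielded in complexes whose identity is unsettled. Your peaks therefore do not establish packaging.

To resolve this, process equal numbers of expressing and capsid-free mock cells together, ideally three times. Align the tubes and draw the mock at the upper band's height, even if it looks clear. Buffer and total cellular RNA cannot show what collects there. Dialyze, digest, extract and sequence both fractions identically, recording yields.

Compare counts in edgeR. Enrichment is roughly shell counts per million (CPM) divided by mock CPM. Start by requiring CPM above 1 in at least two samples, eightfold enrichment, adjusted p below 0.01 and mean shell log2 CPM above 0.5. Check hits and rRNA by RT-qPCR on equal fraction volumes.

Report unenriched RNA as indistinguishable from background. Before calling a hit enclosed, confirm that opening the shells makes it nuclease-sensitive, treating the mock likewise.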